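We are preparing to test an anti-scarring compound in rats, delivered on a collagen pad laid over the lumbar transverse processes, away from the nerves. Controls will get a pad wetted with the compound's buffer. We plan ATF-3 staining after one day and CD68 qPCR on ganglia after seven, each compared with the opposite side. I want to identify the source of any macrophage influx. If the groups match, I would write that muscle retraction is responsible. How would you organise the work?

Writing that would charge retraction with macrophages that your pad can recruit. A week after implantation beside the rat spine, collagen carrying only buffer leaves more macrophages in nearby ganglia and nerves than the operation alone, possibly as part of collagen breakdown or tissue repair. Keeping it off the nerves is no assurance against this. Nor will ATF-3 warn you, since its first-day rise is similar with and without the implant.

Run three arms with the same exposure and retraction: no pad, buffer pad and compound pad. The opposite side cannot stand in for the first, because it has not been operated on. Allow about five rats per arm for day 7.

Make histology your main readout, as bulk CD68 mRNA can leave a real excess unresolved. Have a blinded colleague count ED1-positive cells per area in regularly spaced ganglion and nerve sections. Credit any clear excess of buffer pad over no pad to pad plus buffer, and any further change to the compound.

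Put the no-pad arm into the protocol now, and reserve the day 7 tissue for sectioning.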